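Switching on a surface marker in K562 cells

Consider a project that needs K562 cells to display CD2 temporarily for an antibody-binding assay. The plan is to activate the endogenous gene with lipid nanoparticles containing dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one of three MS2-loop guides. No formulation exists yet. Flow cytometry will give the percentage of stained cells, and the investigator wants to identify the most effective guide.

The three RNAs should not be treated as equal partners. Begin with 0.8 parts dCas9-VP64 mRNA, 0.00625 parts MPH mRNA and 1 part guide by mass. These proportions activate CD25 in both Jurkat and resting CD4 T cells, and a different gene or cell line does not automatically require a fresh titration.

The tempting design, with equal masses and only an untreated reference, credits the guide with everything the particles do. In J-Lat cells, surplus MPH can switch on the HIV reporter without any targeting guide. Whether host genes such as CD2 respond similarly is unknown, but one additional sample reveals any background. Give it a scrambled MS2-loop guide at the same ratio and dose, and stain it with the candidates and the untreated cells.

Should that sample gain CD2, decrease MPH while holding the other RNAs constant, since diluting everything preserves the ratio. Separately packaged RNAs allow targeting and scrambled guides to be compared at each step. Co-encapsulate at a ratio that stays active with little background, then adjust the total dose. For the binding assay, select the guide with the widest clear lead over its scrambled counterpart.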